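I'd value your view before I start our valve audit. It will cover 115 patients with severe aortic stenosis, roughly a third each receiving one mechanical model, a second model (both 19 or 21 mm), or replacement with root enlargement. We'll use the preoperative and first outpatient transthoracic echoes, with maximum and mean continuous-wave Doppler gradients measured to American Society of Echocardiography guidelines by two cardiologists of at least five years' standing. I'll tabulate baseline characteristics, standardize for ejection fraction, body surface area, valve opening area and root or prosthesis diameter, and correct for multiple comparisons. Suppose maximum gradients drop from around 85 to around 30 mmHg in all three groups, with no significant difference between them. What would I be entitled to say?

Reader variation is the first consideration. Experienced cardiologists tracing the same Doppler envelope will usually differ by a few mmHg. At 30 mmHg, a 5% velocity error gives about 3 mmHg, which cannot explain a 55 mmHg fall. Random errors also largely average out across about 38 patients per group. A systematic difference would matter only if readers were unevenly allocated between operations, and would probably still be small.

Precision sets the next limit. Assuming a rough between-patient standard deviation of 10–12 mmHg, each pairwise difference would have a 95% confidence interval of about ±5 mmHg, somewhat wider after correction. Large differences would be unlikely, while modest ones would remain possible.

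Adjustment also needs care. Root enlargement works by allowing a larger prosthesis, so standardizing for implanted diameter or postoperative opening area could remove the benefit being examined. Unadjusted gradients and a comparison adjusted only for preoperative features should both be shown. If the raw values are also near 30 mmHg, adjustment has not created the similarity.

The audit would support saying that all three operations were followed by a substantial early reduction in maximum gradient, about 55 mmHg or 65%, with no difference detected between groups. Confidence intervals and mean gradients should accompany that statement. It would not establish equivalence, long-term outcomes or that enlargement is unnecessary, since patients selected for enlargement might have done worse without it.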